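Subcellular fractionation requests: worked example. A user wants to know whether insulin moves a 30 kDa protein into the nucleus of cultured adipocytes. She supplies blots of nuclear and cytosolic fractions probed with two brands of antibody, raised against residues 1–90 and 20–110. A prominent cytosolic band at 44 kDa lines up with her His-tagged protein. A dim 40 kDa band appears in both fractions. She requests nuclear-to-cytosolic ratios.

The immunogens share residues 20–90, so these antibodies may also share a cross-reaction. The His standard cannot exclude this, as tags sometimes cause disproportionate slowing. Ratios taken at 44 kDa could describe an unrelated cytosolic protein while the target moves unnoticed at 40 kDa.

1. Request a C-terminal antibody, to gain independent recognition.
2. Silence the gene, confirm substantial mRNA loss, and blot matched amounts of silenced and control fractions with all three antibodies. Judge each band individually, because loss on silencing is the strongest evidence of identity.
3. Compare vector-only, tagged and untagged transfections using those antibodies, to locate the protein without tag effects. No standard subtraction is established.
4. Select the band that responds to silencing, reacts at both ends and tracks the untagged product. Nuclear location alone does not qualify it.
5. For that band, divide nuclear by cytosolic signal, with and without insulin. First divide each signal by the proportion of its fraction loaded, so the amounts are comparable.

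If no band qualifies, withhold the localisation claim.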